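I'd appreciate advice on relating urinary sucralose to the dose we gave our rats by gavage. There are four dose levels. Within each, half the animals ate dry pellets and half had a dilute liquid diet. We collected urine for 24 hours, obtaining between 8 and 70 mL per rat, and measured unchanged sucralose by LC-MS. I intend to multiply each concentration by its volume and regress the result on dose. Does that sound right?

Yes, go ahead. That conversion tends to disappoint when rats are kept and fed alike, because daily urine probably varies too little in dilution to repay the added collection error. Your diets deliver very different amounts of water, and volumes span nearly ninefold. For a polar compound excreted largely unchanged, that is substantial dilution to remove.

Multiply micrograms per milliliter by milliliters collected, and divide by body weight if you dosed per kilogram. Regress that amount on dose, including diet as a factor in case it affects absorption.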